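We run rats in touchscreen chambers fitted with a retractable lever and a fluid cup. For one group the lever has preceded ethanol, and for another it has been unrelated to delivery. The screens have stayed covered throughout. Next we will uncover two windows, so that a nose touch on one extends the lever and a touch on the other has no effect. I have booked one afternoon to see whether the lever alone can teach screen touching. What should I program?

Program about four consecutive daily sessions. Your windows, like new nose-poke apertures, require an unfamiliar response, and an ethanol cue that reinforces it may look ineffective at first. Preference can be limited to a few later sessions and to sign-trackers, so identify the rats that engaged the lever during training.

Withhold ethanol. Extend the lever for 2.5 seconds after each of the first three active touches, then after every two on average. End sessions 30 minutes after the first active touch, or at 60 minutes without one.

Your estimate is the paired group's active-minus-inactive difference less the unpaired group's. Fit group, window and session jointly, with planned, corrected contrasts that include sign-trackers against the remaining paired rats. Plot both windows daily, because preference may come and go.

You can expose the windows beforehand with no cue or reward, but keep all four tests. Brief exposure does not ensure an immediate effect, and masking by exploration is only a hypothesis.

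Verify the timing on your screens. The lag comes from one laboratory's nose-poke work, whereas food cues elsewhere commonly succeed in one session with no reported habituation.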